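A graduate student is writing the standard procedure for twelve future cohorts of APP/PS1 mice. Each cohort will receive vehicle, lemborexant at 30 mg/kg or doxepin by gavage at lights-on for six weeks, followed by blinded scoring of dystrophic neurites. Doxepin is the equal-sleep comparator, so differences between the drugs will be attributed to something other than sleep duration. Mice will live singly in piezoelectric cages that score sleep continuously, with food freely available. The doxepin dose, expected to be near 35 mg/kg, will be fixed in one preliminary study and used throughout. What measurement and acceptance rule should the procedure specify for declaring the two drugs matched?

The comparison depends on equal recorded sleep meaning equal actual sleep. A piezoelectric floor infers sleep from stillness and regular breathing, which works well in untreated mice. At about 35 mg/kg, however, doxepin has antihistamine, anticholinergic and adrenergic blocking actions, so a sedated but awake mouse could give the same signal.

The error need not cancel between drugs. Lemborexant tends to preserve or increase REM sleep, whose irregular breathing can be scored as wake, whereas tricyclics tend to suppress it. Equal piezo totals could therefore conceal unequal sleep. Neither vehicle controls nor blinded histology would expose this, and all twelve cohorts would inherit the mismatch. EEG with EMG separates these states and is needed only in the dose-setting study.

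Timing could also produce a false match. Drugs that agree just after gavage may differ in dark-phase carryover or rebound, and tolerance may separate them over six weeks. Full-day recordings spread across the treatment period cover both possibilities. Gavage stress and single housing are shared by all groups, while free feeding removes food restriction as a cause of altered sleep.

Finally, a nonsignificant difference may reflect only a small sample. Acceptance requires an equivalence margin that is small relative to the sleep gained. A quarter of that gain is a defensible judgment, provided it is fixed beforehand and the study is sized for it.

Specify EEG/EMG total sleep per 24 hours, scored blind in APP/PS1 mice and averaged over weeks one, three and six of the preliminary study. Declare a match only if both drugs increase sleep over vehicle and the 90% confidence interval for their difference lies within ±25% of lemborexant's gain. Use piezo scoring only for cohort monitoring. Misreading sedation as sleep is unproven here, but too plausible to build into twelve cohorts.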